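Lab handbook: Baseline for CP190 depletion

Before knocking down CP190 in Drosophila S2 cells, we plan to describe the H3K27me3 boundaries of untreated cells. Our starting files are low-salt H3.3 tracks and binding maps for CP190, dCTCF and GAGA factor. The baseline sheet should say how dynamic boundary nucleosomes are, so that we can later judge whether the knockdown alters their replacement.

The customary shortcut scores high H3.3 as rapid replacement, but that can make the baseline misleading. In S2 averages, new-histone labeling dips under the low-salt H3.3 peak at dCTCF-bound boundaries and several other classes. Both signals increase at GAGA factor sites.

1. Classify boundaries by proteins bound within 1 kb, because pooling can conceal opposing patterns.
2. Obtain metabolic labeling (CATCH-IT) from untreated S2 cells, because the later comparison concerns replacement.
3. Average labeling, H3.3 and nucleosome density over each class and its flanks. Density matters because nucleosome depletion could reduce labeling.
4. Enter H3.3 peaks as enrichment. Where labeling fails to rise with them, infer no turnover from H3.3.

Is this sure to give the right answer? You can rely on it to show whether the two average signals agree in each class, and labeling with density is a workable turnover readout. A dip at nucleosome-poor positions still doesn't establish slower turnover per nucleosome. Record all three profiles now, and collect the same three after knockdown.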